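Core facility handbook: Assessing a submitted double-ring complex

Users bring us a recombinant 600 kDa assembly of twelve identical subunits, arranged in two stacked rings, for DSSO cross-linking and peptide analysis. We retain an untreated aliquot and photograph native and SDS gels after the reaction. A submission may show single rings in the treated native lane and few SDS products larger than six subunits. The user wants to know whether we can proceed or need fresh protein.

1. Record the single-ring band as unconfirmed. Weakly stacked rings can part during native electrophoresis after DSSO treatment while staying together in buffer, so rejection now could waste good protein. The generality of this effect has not been established.
2. Base the decision on size-exclusion chromatography, which reports assembly without electrophoresis. Load both aliquots at comparable concentrations in physiological buffer, using the same column, able to separate 300, 600 and 1,200 kDa.
3. Proceed with well-resolved treated fractions at the untreated double-ring position, because these retain the assembly state. Request fresh protein only when recovery is insufficient. If the untreated rings also unstack, the column cannot decide, so use another solution measurement at the reaction concentration.
4. Compare both aliquots on reducing and nonreducing SDS gels to avoid counting disulfides as cross-links. Do not demand a twelve-subunit band. The ring contact may be small or devoid of lysines, and additional DSSO will not change that.
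5. Digest monomer and oligomer bands separately to help distinguish links within and between subunits. Tell the user that finding no links across the rings does not disprove their contact.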